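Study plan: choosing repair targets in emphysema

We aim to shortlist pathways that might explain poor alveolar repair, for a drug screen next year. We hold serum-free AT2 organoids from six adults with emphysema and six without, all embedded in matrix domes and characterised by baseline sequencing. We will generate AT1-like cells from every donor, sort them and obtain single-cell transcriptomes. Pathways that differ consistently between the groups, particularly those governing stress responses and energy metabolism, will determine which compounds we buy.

The conventional way to obtain these cells is to strip Wnt activators and growth factors from the medium and add a LATS inhibitor. Although the staining is convincing, adult organoids can turn small, dense and vacuolated, and may not come apart without damage. Our shortlist could then rank responses to preparation, measured in whichever cells survived. Because AGER induction does not depend on stripping the medium, we will proceed as follows.

1. All lines will expand for about ten days.
2. We will add a LATS inhibitor while retaining every expansion component, including CHIR99021. Treatment will last seven days, with feeds every two to three days. Darkening and some attachment to plastic are expected.
3. Spare domes from both groups will be used to set dose and digestion time, judged by live AGER-positive singlets per dome. The initial dose, 10 µM TRULI, comes from other protocols. This pilot matters because no viability gain has been quantified, and experience is limited to medium with heregulin-1 in place of EGF.
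4. Domes will be broken up in about 1 mL of TrypLE per well of a six-well plate and held at 37°C. We will pipette and examine them every four minutes until most cells are single, recording the time. Treated cultures may need thirty minutes.
5. We will add 10 mL of cold wash medium, centrifuge at 400 × g for five minutes and repeat if matrix persists.
6. Live AGER-positive cells will be sorted from the remaining AT2 cells. We will validate the sort against intact organoids stained for AGER and SFTPC, because fragile cells or epitopes may be lost.
7. Counts will be pooled by donor for the group comparison. Pathways that track digestion time or viability will be flagged before ranking.

Most sorted cells will be transitional, so the shortlist will concern entry into the AT1 fate and will say little about mature cells.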